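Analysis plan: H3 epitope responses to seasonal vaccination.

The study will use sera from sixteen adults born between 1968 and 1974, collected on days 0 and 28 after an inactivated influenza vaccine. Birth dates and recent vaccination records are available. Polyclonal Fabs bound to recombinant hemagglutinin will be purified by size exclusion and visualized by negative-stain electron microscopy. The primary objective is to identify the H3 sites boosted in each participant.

Antigens. Both visits will be mapped separately against the vaccine H3, an early 1970s H3 representing childhood exposure, and a late 1990s H3. The vaccine protein alone could undercount sites, because avidity allows recall of antibodies whose individual Fabs bind it too weakly to survive purification. Those Fabs may remain on an older strain.

Measurement. Each of the six complexes per participant will be stained after the same short delay, and 100,000–400,000 particles will be collected. Sites will be assigned by three-dimensional classification and occupancy estimated from side views.

Primary endpoint. A site will count as boosted if it appears or increases between visits on the same antigen, for any antigen in the panel. Presence on an older H3 at day 28 alone will not qualify without comparison to that antigen's baseline.

Verification and limits. Support for this approach is sparse, and the frequency of misses within a subtype is unknown. Sites confined to older antigens will therefore undergo competition assays on paired sera. Occupancies will not be treated as titers, and unobserved sites will be recorded as undetected.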